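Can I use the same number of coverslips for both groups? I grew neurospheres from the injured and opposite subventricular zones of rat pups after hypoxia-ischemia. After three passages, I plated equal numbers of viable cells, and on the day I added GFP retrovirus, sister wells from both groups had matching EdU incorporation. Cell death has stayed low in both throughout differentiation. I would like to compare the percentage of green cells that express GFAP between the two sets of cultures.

Yes, equal sampling and an ordinary comparison of percentages are appropriate.

The time to worry is when retrovirus goes into the ventricles shortly after the insult. It marks cells that are dividing then, chiefly progenitors, and many of those have just been killed. That is the likely reason the damaged hemisphere yields fewer labeled cells, and it means a larger astrocyte percentage can conceal an unchanged or smaller astrocyte count.

Your virus, however, met equal numbers of living cells with matching EdU incorporation. The infectable populations were therefore comparable, and you have seen little death since. There is no shortage to compensate for.

Image the same number of randomly chosen fields per coverslip, with group identities hidden. Divide the cells positive for both GFP and GFAP by all GFP-positive cells, and retain the raw counts as usual. Average the coverslips from each culture, then make a paired comparison with the donor pup as the unit. Describe the outcome as a property of passaged cultures, since growing spheres selects which cells you study.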